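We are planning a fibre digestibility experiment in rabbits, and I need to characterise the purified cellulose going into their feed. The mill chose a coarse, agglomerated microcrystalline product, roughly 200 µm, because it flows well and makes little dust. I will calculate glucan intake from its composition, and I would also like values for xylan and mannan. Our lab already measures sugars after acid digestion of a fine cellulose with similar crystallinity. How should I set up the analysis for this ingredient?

The usual approach is to swell the powder for an hour in 72% sulfuric acid before dilution and heating, but that can leave part of a coarse, agglomerated grade undissolved. Acid probably reaches the tightly packed interior too slowly, even when crystallinity matches that of an easy powder. You would understate glucan intake and overstate hemicellulose's share of the fibre.

The main remedy is to break up the granules and give the acid longer.

1. Ball-mill a representative sample of the ingredient and dry it afterwards.
2. Put accurately weighed portions of about 5 mg into three tubes. Blend each thoroughly with 50 µL of 72% (w/w) sulfuric acid.
3. Hold them at room temperature for four hours, mixing from time to time. The same duration may not be harmless at 30 °C.
4. Add 1.45 mL of water with care. Autoclave the tubes and your sugar recovery standards for 60 minutes at 121 °C.
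5. Spin the tubes, examine them for sediment and assay the supernatants.
6. Find each polymer's mass as concentration × hydrolysate volume × dilution factor × anhydro factor ÷ fractional standard recovery, using 0.90 for hexoses and 0.88 for pentoses. Divide by the dry sample mass and multiply by 100.

Add those percentages as they stand, because forcing them to 100 would erase the sign of incomplete digestion. Even with this treatment, the sum may only reach the low nineties. Measure lignin and extractives before assigning the rest to cellulose, and disclose the shortfall with your intake figures.

Four hours has not been established across products, so digest yours after both one and four hours, with your fine cellulose as the control. A glucose gain with unchanged xylose and mannose justifies the longer time. Declining xylose warns that sugars are being destroyed. Validate the procedure separately before applying it to hay or complete feed, which contain much more hemicellulose.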